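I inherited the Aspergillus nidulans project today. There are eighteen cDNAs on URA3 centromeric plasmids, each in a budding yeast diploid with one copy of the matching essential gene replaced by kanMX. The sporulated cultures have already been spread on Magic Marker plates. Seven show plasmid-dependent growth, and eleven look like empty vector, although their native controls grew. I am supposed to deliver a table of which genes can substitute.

I cannot reject those eleven yet. Plating can overlook perhaps a third of rescuers, and my native controls only prove that strong rescue shows.

I'll dissect each beside both controls on YPD, starting with twenty tetrads and aiming for fifteen plasmid-bearing wild-type spores. After a week, recurring G418-resistant, Ura-positive, 5-FOA-sensitive spores mean rescue, even as tiny third survivors. I'll write "no" only if there are none and both controls behave.

Other labs report mixed experience, so I'll keep both sets of calls and see whether plating missed anything here.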